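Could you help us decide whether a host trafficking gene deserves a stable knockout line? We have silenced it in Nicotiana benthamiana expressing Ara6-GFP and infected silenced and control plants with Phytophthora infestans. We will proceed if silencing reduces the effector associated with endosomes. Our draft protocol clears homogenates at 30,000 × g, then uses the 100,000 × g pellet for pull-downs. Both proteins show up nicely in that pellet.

Base the knockout decision on captures from the pellet you currently discard. Effector co-purifies with Ara6 chiefly from the 30,000 × g fraction, probably on larger compartments. Your faster pellet can look rich yet give faint eluates in both groups, hiding a real reduction.

Resuspend the slower pellet without detergent, capture on anti-GFP beads, and compare equal amounts of similarly infected tissue for total effector and effector per captured Ara6. Initially process both pellets from both groups, because evidence for this preference is slim and silencing could change how compartments sediment.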